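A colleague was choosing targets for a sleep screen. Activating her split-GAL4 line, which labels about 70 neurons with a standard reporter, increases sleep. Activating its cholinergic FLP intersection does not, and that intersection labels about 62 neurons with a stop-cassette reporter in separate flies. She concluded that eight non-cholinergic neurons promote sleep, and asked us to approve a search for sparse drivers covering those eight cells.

The search should wait, because the eight cells exist only as a subtraction between genotypes. An intersection can label many neurons outside the counted parent pattern. If this one does, it leaves out more than eight parent cells, possibly including cholinergic ones. Outside cells could also affect sleep, so the behaviour cannot yet be assigned to a remainder.

She should first identify candidates directly in the parent genotype. Using ChAT in situ hybridisation, she can count and map the reporter-positive cells lacking ChAT signal in each brain. That gives a real population to search for.

To interpret the activation experiment, she should count the parent and all three major transmitter intersections under matched conditions. A sum clearly above the parent indicates overlap, outside cells or both, although agreement would not prove nesting. GABA staining helps test overlap, and anatomical comparisons and controls lacking FLP or one hemidriver can expose stray labelling. How often lines behave this way is unknown.

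For now, her proposal should name each population by its drivers, report the counts separately and drop the number eight.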